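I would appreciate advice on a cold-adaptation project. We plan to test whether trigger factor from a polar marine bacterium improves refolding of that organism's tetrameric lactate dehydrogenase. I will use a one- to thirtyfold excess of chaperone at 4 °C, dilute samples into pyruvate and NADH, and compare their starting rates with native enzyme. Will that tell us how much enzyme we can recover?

It will if the traces begin straight, so first run a long assay at thirtyfold excess. Rabbit GAPDH shows a lag that increases with trigger factor, because largely folded monomers are kept waiting to assemble. Starting rates then understate recovery. I can't say whether your proteins share this behavior.

If NADH consumption accelerates, wait for the steepest sustained slope and divide it by that of equally dosed native enzyme. Also add your highest chaperone carryover to a lagging low-dose assay, and equalize carryover if its final rate drops. If nothing accelerates, keep your starting rates.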